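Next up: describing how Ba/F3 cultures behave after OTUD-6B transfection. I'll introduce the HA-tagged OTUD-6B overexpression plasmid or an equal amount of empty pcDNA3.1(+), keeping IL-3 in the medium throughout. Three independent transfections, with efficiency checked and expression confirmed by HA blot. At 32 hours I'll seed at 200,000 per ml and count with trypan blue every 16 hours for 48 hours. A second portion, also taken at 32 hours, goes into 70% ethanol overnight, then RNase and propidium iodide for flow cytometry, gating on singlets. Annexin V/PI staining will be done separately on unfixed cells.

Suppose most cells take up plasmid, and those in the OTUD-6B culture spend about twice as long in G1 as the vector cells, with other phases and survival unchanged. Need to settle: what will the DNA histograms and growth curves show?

It helps to put rough numbers on the cycle. Ba/F3 cells in IL-3 might double every 12 hours, with about five hours in G1, so doubling G1 gives a 17-hour cycle. Allowing for the excess of young cells in a growing culture, the G1 fraction rises from about 50% to about 67%. Unrestricted growth from your seeding density would give roughly 0.5, 1.3 and 3.2 million vector cells per ml at 16, 32 and 48 hours, against 0.4, 0.7 and 1.4 million with OTUD-6B.

Two things could narrow that gap late. The vector culture may begin exhausting its medium around two million per ml, so dilute both cultures equally if it approaches that and correct the counts. The plasmid also dilutes with division, and your final count falls 80 hours after transfection. Fading expression would make the slopes more alike, but would not erase the lead already gained. Neither effect should much alter the histogram taken at 32 hours.

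I also considered whether the burden of making a tagged protein could stall or kill cells, since empty vector does not match it. One transgene usually accounts for a small share of protein synthesis, which is unlikely to lengthen the cycle by 40%, and you have stipulated unchanged survival and other phases. A catalytically inactive mutant would matter for attributing the delay to enzyme activity, but it would not change this prediction.

You should see a larger 2N peak in the same position, up by roughly 10 to 17 percentage points allowing for untransfected cells, with proportionally smaller S and G2/M fractions and no extra sub-G1 material. Both cultures will grow, but the OTUD-6B curve will be shallower, ending at roughly half to two-thirds of the vector count. Trypan blue viability and Annexin V staining should be similar in both.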